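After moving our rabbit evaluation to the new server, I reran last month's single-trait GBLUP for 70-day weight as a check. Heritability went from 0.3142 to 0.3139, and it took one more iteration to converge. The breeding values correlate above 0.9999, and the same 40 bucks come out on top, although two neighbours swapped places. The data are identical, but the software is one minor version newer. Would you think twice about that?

No, I would call that a successful check and go ahead with the new server. A heritability change of 0.0003 is far smaller than any realistic standard error for that estimate, and with breeding values correlating above 0.9999 and the same 40 bucks on top, you would make the same selection decisions.

Differences this small are expected when the hardware or software changes. Different numerical libraries or thread counts add numbers in a different order, which alters the rounding, and a minor release may adjust starting values or the stopping rule. Either can make the program take one more iteration and stop at a slightly different point. The two bucks that swapped were effectively tied already, so if you ever have to choose between them, use relatedness to your does or physical soundness.

To finish the move, note the software version and these comparison figures in the evaluation log, and keep last month's data, parameter file and both outputs as a ready test for the next upgrade. Then run this month's evaluation as usual.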